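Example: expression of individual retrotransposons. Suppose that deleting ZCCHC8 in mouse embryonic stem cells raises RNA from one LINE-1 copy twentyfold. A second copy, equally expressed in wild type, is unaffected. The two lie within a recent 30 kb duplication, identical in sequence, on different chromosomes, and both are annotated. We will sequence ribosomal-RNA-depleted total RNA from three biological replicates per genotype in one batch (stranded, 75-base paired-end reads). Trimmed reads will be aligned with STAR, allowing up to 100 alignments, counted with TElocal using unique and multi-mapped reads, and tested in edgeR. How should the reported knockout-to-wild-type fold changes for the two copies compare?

The step to examine is how each read gets its address. Ribosomal RNA depletion, fragmentation and amplification treat identical transcripts alike, so they cannot favour either copy, but neither do they preserve any record of the source chromosome.

A LINE-1 is at most about 7 kb, and your fragments span a few hundred bases. Inside an identical 30 kb duplication, even mates in the flanking sequence will align equally well to both places. STAR keeps both alignments, and TElocal's iterative allocation has no unique evidence to break the tie, so it should divide the reads about equally. This ambiguity affects essentially every read from the pair.

If each copy contributes one unit in wild type, the total rises from 2 to 21 in the knockout, and each is assigned 10.5. Reads shared with other young LINE-1 copies could shift that figure, but would not separate these two.

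Expect both copies to be reported as upregulated by roughly tenfold, probably with convincing edgeR significance, understating one and falsely implicating the other. Report them as a single group. Identifying the responder requires distinguishing information, such as deleting or tagging one copy, or nascent RNA FISH combined with chromosome-specific probes outside the duplication.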